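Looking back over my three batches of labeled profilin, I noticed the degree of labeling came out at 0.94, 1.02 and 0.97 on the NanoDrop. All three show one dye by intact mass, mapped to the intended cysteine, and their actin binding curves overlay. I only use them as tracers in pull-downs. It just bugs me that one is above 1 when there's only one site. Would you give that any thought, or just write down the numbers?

I'd just write down the numbers. A value of 1.02 is what you should expect now and then from a fully labeled protein with one site, and your three batches agree very well.

The degree of labeling is a ratio of two estimated concentrations, so nothing in the calculation caps it at 1. It depends on two absorbance readings, two extinction coefficients and a correction for the dye's absorbance at 280 nm. Together these can easily leave the result uncertain by 5 to 10%. Your values average 0.98 and all lie within about 0.04 of that, so the batch at 1.02 isn't meaningfully different from the one at 0.94.

You also have better evidence than the NanoDrop can provide. Intact mass shows one dye, mapping puts it on the intended cysteine, and the overlaid binding curves show that the batches behave alike. That is ample characterization for a pull-down tracer, and I wouldn't remeasure or repurify anything.

Record the values as measured, without rounding 1.02 down to 1, and note the extinction coefficients and correction factor so future batches are calculated the same way. In a methods section, you can report 0.98 ± 0.04 dyes per protein (mean and standard deviation of three preparations), with single-site labeling confirmed by mass spectrometry. All three batches are good to use.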